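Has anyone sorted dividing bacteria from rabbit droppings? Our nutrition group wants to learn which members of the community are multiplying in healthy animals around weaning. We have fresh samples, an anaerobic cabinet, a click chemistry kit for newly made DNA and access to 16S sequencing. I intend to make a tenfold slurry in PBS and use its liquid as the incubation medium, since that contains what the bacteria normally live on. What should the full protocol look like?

Your first experiment should choose the medium. With mouse feces, liquid from a tenfold slurry gives virtually no EdU signal, likely because it supports too little replication. Equal parts of that liquid and BHI broth work about as well as broth alone. That guidance comes from healthy mice in just one lab, so rabbits need their own check.

Keep everything oxygen-free until the cells are fixed. Make your 1:10 slurry in PBS with 1 mg/mL L-cysteine, and spin out the plant debris for one minute at 700 × g. Spin the upper layer for three minutes at 6,000 × g, keeping both pellet and liquid.

Now blend the liquid with autoclaved, reduced, hemin-supplemented BHI to give 0, 25, 50, 75 and 100% broth. Wash the pellet, resuspend it in reduced PBS, and dilute it 1:10 into each blend. Give each 20 µM EdU for three hours at 37°C, with matching tubes lacking EdU. Fix them all in 40% ethanol, react with 5 µM far-red fluorescent azide, wash, and add SYBR Green.

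For each blend, divide far-red positives by all SYBR-stained cells and subtract the value from its clicked EdU-free partner. **Use the least broth that labels about as well as 100% broth.** If only pure broth lights up, your kit works and the medium is the likely problem. Extra buffer or extra EdU is unlikely to fix that.

Estimate your booking by dividing the cells you need by the product of that corrected fraction, the event rate and recovery. Sequence the original sample, the unsorted incubated sample, the sorted positives and the sheath fluid. The incubated sample is your enrichment baseline, since handling shifts proportions and loses rare taxa.

You will learn what can replicate in your blend, with a bias toward common, quick growers, rather than what was multiplying in the rabbit. Some bacteria grow without labeling, so test isolates of any important missing taxon.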